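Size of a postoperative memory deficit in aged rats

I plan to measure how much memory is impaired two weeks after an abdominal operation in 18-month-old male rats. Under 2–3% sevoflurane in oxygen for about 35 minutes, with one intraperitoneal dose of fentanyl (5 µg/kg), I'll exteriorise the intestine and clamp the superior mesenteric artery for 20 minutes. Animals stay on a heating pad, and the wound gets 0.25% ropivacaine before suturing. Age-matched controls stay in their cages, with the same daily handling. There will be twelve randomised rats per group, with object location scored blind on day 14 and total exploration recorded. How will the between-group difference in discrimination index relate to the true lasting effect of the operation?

Randomisation, matched age and equal handling mean that the groups differ systematically only in undergoing the procedure. That includes sevoflurane and fentanyl, which the controls never receive, so it is worth asking whether the drugs could account for much of a deficit on day 14.

Sevoflurane is largely exhaled within hours, and a single 5 µg/kg dose of fentanyl is small and short-acting, so neither will be sedating the rats at testing. They would have to cause a lasting injury. That is a more credible concern with hours of anaesthesia, repeated exposures, hypoxia or hypothermia. Here the exposure is about 35 minutes at an ordinary concentration, with oxygen and warming, followed by two weeks of recovery. Any residual effect should be small beside that of laparotomy and intestinal ischaemia with reperfusion, which provoke substantial systemic inflammation. An operation also necessarily includes its anaesthetic.

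Wound pain should have largely settled by then, and total exploration will show whether the rats sample the objects comparably. With twelve per group, the 95% confidence interval will extend roughly 0.85 standard deviations either side of the difference, so report it alongside the estimate.

The control mean minus the operated mean should therefore be a fair estimate of the operation's effect on object location memory at two weeks. Sampling error could put it somewhat above or below the true value, but the anaesthetic is unlikely to inflate it appreciably.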